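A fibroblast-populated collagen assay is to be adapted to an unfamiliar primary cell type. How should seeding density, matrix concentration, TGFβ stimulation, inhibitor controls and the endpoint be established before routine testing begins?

Establish density and collagen concentration together first, because their balance sets the assay's usable range. Using early-passage cells, cross 0.5, 1.5 and 4 × 10⁵ cells/ml with 1, 1.5 and 2.5 mg/ml collagen, with and without 5 ng/ml TGFβ1. Cast triplicate 500 µl gels in 24-well plates and use about 0.5% serum, increasing it only if viability suffers. Choose the combination giving the largest reproducible TGFβ response with modest baseline compaction.

Next, titrate TGFβ1 from 0.1 to 10 ng/ml and take the lowest nearly maximal dose. Titrate an ALK5 inhibitor against it, for example SB431542 at 0.3 to 10 µM with an hour's pretreatment. Include matched vehicle, inhibitor alone and cell-free gels. Keep the lowest dose that suppresses both compaction and one-hour phospho-SMAD2 without reducing viability. Higher doses can backfire: LY2109761 at around 20 µM can itself drive remodelling through MEK and ERK while SMAD stays silent and cells stay viable. This may not hold for your cells or inhibitor, so check whether the top dose alone increases compaction over vehicle.

For the endpoint, release gels after setting, measure their area daily for four days, and choose a time before the response plateaus. If floating gels respond weakly, stimulate them attached for 48 hours before release, since tension favours myofibroblast differentiation. For poorly contractile cells, αSMA or procollagen I is a better readout. Check final cell numbers so that proliferation isn't mistaken for activation.

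Finally, repeat on three separate days, ideally with three donors, then fix the collagen lot, passage range and acceptance limits.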